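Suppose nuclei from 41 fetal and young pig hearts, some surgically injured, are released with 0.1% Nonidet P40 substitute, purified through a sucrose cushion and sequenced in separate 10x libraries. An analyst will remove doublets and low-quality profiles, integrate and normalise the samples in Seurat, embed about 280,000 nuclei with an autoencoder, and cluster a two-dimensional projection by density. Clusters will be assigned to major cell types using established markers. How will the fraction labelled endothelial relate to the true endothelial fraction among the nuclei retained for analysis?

An endothelial nucleus can first go missing during release, in the sucrose cushion, at droplet capture or in quality filtering, where its modest RNA content is a disadvantage. Those losses could make the dataset differ considerably from the intact heart. Your denominator is the retained nuclei, though, so they all occur before the comparison starts.

Once retained, the nucleus has to keep a recognisable profile. Detergent lysis removes most cytoplasmic RNA and releases cardiomyocyte transcripts that can enter other droplets. The cushion reduces this contamination, and endothelial nuclei still carry a broad programme including PECAM1, CDH5, FLT1 and VWF. Because labels are assigned to whole clusters, a nucleus missing one marker is still carried along with its neighbours. Residual doublets with pericytes or cardiomyocytes could move a few profiles either way, but should be a small minority after filtering.

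Integration and embedding are where 41 separate preparations might pull nuclei together by batch. To alter your fraction substantially, that effect would have to outweigh the difference between endothelium and muscle or fibroblasts, which is among the strongest signals in the data. With a common protocol and integration, that is unlikely. Age, injury or batch may split endothelium into several clusters, but each would still receive an endothelial label. Likewise, the two-dimensional projection distorts distances and fine structure while generally preserving major lineages. Density clustering may leave a few peripheral nuclei unassigned, and the analyst should count endocardial and lymphatic clusters consistently with your definition of endothelium.

You should find that the labelled fraction closely matches the true endothelial fraction among retained nuclei, probably within a percentage point or two as a rough estimate, with no strong bias in either direction. That agreement does not extend automatically to the fraction of endothelial cells in the original hearts.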